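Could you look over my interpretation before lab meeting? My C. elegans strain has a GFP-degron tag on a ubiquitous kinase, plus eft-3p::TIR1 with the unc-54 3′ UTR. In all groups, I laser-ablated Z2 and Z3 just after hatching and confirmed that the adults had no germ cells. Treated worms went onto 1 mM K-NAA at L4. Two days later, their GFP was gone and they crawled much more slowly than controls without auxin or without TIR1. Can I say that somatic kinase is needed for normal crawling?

A degron phenotype can arise in any tissue that loses the target, and eft-3p::TIR1 can remove protein from germ cells despite its somatic design. That matters when germ cells contain the target during treatment. Evidence for the effect is thin and differs between labs, so in intact worms you would check germline fluorescence and compare germline-only with single-tissue depletion.

Your animals have no germ cells. You removed their precursors well before adding auxin and confirmed the ablation, so germline degradation cannot explain the slow crawling. Because the controls were ablated too, the surgery does not account for the difference either.

Go ahead with the ordinary analysis. Compare crawling speed across the three groups in independent replicates, and show the loss of GFP alongside it. State that somatic depletion of the kinase slows crawling in germline-ablated adults. There is no reason to add a sun-1p::TIR1 strain for this conclusion. If you later want to distinguish neurons from muscle, use drivers for those tissues, since the present experiment depletes the kinase broadly.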